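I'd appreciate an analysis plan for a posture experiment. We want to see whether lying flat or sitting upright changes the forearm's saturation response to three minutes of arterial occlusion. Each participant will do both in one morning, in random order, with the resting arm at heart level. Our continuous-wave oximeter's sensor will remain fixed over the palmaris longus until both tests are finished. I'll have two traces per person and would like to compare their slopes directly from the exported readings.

You can use the exported readings as they are. Slopes become hard to compare when different instruments supply them: an INVOS 5100C gives about double the resting forearm desaturation rate of a time-domain hDOS. Separate groups that differ in fat thickness or tissue scattering may also compare unfairly. In your design, the same sensor reads the same patch of the same person within one morning, so neither concern arises.

Let each participant settle in the assigned posture, measure blood pressure, and record a baseline. Occlude at systolic plus 50 mmHg for your three minutes, checking that the finger has no pulse. Leave about half an hour before repeating this in the other posture.

For each trace, fit a straight line to the first minute of occlusion and another to the early recovery, using a window chosen in advance. Note any stretch that sits at the monitor's reporting limit, since it can't give a true slope. Then take sitting minus lying for each participant and run your usual paired analysis, with no device adjustment.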